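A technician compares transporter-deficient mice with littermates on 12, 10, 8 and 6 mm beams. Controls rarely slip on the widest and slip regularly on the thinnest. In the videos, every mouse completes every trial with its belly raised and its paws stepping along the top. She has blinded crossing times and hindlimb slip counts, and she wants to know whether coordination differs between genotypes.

Question 1. When can beam times conceal poor coordination?

They can when impaired mice crawl about as quickly as others walk. Evidence differs across labs, so wherever crawling occurs, check by timing both styles on one beam.

Question 2. Does that concern apply here?

It does not. The posture described makes every trial a walk, with no crawls or failures at any diameter.

Question 3. How should she proceed?

She should average times and slips per mouse, compare genotypes at each diameter with correction for four comparisons, and interpret the results as usual.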